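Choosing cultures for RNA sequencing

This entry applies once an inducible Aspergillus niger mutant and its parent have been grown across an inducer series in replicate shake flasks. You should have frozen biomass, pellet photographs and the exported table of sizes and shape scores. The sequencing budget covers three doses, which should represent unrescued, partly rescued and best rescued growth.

1. Graph diameter, aspect ratio and solidity individually against dose before choosing samples. Morphology number approximates (solidity/aspect ratio)^1.5, so a pellet that becomes rounder and more ragged can keep its score. You could therefore sequence a recovering culture as "unrescued".
2. Examine pellet margins wherever solidity moves away from the parent. Patches of normal hyphae lower it during recovery, but so do damage and bad tracing.
3. Work out 100 × pellet area / total fungal area, leaving out debris and mats. This pelleted percentage accounts for dispersed growth.
4. Order the doses by their gaps from the matched parent in diameter, aspect ratio and pelleted percentage. Add solidity only if the images show it follows recovery, because it can invert the order.
5. Select the furthest dose, the closest and a distinct intermediate. Base intervals on flasks, since pellets sharing a flask are not independent.
6. Confirm the order using young hyphae on agar, measuring length and length per branch. The patchy regrowth explanation rests on visual evidence for one gene, so it needs checking in your strain.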